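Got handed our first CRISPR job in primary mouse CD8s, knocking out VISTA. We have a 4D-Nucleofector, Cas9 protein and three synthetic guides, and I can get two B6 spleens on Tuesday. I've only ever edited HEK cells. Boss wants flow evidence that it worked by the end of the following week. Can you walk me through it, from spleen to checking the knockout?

I'd activate the cells Tuesday, nucleofect Cas9 RNPs Thursday and stain the following week. The catch is that activated mouse CD8s can lose surface VISTA within a day below about 3 million/mL, so routine splitting can make your controls look like knockouts. That threshold is approximate, so check control staining early.

1. On Tuesday, mash the spleens through a 70 µm strainer and isolate CD8s by negative selection, expecting 10 to 15 million total. Stain some fresh splenocytes for VISTA, using CD11b+ cells as your positive control.
2. Activate at 3 million/mL, 200 µL per well in 96-well plates, with plate-bound anti-CD3 (2 µg/mL) and soluble anti-CD28 (1 µg/mL). Use RPMI with 10% FBS, 50 µM beta-mercaptoethanol and 100 U/mL IL-2.
3. On Thursday, mix 60 pmol Cas9 with 150 pmol total sgRNA per reaction for 10 minutes at room temperature. Pool your three guides, annealing them to tracrRNA first if they're crRNAs. Include a non-targeting or Cas9-only control and, ideally, a Thy1 guide to check delivery.
4. Wash 1 to 2 million cells in PBS, resuspend in 20 µL supplemented P3, add RNP and pulse in the strip with CM-137. Work quickly, since sitting in P3 hurts viability.
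5. Immediately add warm medium, rest 10 minutes at 37 °C, then transfer gently into medium with IL-2. Reseed all groups at 3 million live cells/mL, now and at every split. Dense blasts exhaust medium quickly, so check viability and exchange half the medium at least daily, including the weekend. On Saturday, move half into IL-7 and IL-15 (10 ng/mL each) as an equally dense backup.
6. On Tuesday, stain straight from dense culture for viability, CD8 and VISTA, with an FMO, comparing edited and control cells. Repeat on Thursday.
7. Collect DNA on Monday too, and sequence across the cut sites for ICE analysis. That gives you evidence by Friday even if control staining is too dim.

As insurance, keep some cells unactivated at the same density in IL-7 (10 ng/mL), nucleofect on the first Wednesday using P3 and DN-100, and stain after another week in IL-7. They won't expand much, but give you another chance at flow if the blasts crash.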